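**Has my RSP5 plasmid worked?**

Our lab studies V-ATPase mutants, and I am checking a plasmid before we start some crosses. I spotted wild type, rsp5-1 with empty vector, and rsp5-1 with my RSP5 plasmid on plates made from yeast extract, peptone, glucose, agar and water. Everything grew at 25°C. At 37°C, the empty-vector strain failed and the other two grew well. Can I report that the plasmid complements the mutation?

**Best answer**

Compare the plasmid strain with the empty-vector strain on the same 37°C plate. One grows and the other fails, so yes, report complementation.

That comparison can become uninformative on YEPD buffered to pH 5, which V-ATPase labs often use, because rsp5-1 grows on it at 37°C without any plasmid. Your recipe contains no buffer, so the usual temperature sensitivity applies, just as your control shows. Growth at 25°C also confirms that you spotted living cells. You can go ahead with your crosses.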